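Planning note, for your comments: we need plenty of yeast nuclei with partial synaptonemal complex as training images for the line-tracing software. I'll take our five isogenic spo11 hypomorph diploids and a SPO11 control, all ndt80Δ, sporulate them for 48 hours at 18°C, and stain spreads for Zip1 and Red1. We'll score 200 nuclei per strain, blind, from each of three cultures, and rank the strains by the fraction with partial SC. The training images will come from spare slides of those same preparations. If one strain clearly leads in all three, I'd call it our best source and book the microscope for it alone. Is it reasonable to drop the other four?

The first thing I'd ask is whether a clear lead could be sampling noise. With 200 nuclei, the standard error on a fraction is at most about 3.5 percentage points, falling to about 2 across 600, before culture variation. Blind scoring and the same clear winner in three separate cultures make a lucky result unlikely. If two strains were really almost tied, choosing the second best would cost you little anyway.

Next comes the biology. Cold can change the severity of spo11 hypomorphs, while ndt80Δ holds cells in prophase and gives them extra time to make breaks and synapse. Meiosis is also considerably slower at 18°C, so at 48 hours partial SC could represent either stalled synapsis or synapsis still under way. Your ranking might therefore differ at another temperature or time, and it needn't follow the strains' Spo11 activity. That would matter if you were ranking allele severity or growing new cultures under different conditions. Here, though, you will image spare slides from the very preparations you scored, so those effects are already included in the measurement.

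Could the winner give you the wrong kind of image? Low-break strains often form Zip1 polycomplexes, but Red1 staining lets you distinguish those aggregates from Zip1 stretches along axes, and the SPO11 control gives you a reference for full synapsis. A single strain could offer less variety, but nuclei with partial SC generally vary considerably in the number and length of their tracks, and you have three preparations to draw on. Supply should be comfortable too, since even a 20 percent yield gives 200 examples per thousand well-spread nuclei.

Yes, I'm confident it's reasonable to drop the other four for this purpose. If one strain clearly leads in all three cultures, book the microscope for it and go ahead as planned.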